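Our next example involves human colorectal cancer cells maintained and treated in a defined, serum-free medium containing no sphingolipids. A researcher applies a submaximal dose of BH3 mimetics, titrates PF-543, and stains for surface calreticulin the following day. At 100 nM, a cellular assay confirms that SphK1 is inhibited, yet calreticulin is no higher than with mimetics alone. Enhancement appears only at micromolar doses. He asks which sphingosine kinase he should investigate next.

Most of you would first compare the effective dose with the doses that engage each isoform, and here that is the right move. PF-543 engages cellular SphK1 in the low nanomolar range and SphK2 at roughly 1.25 to 2.5 µM.

When can that comparison mislead? It can do so in ordinary serum, which supplies sphingosine-1-phosphate and may thereby hide the consequences of blocking SphK1. You would then need delipidated serum before assigning an isoform. His medium, however, contains neither serum nor sphingolipids. It supplies no product, so there is nothing to strip out.

We therefore read the curve as usual. At each dose, divide the signal from mimetics plus inhibitor by the signal from mimetics alone. The ratio stays near one when SphK1 is demonstrably blocked, so that block is insufficient under these conditions. The micromolar response points toward SphK2, alone or together with SphK1, or toward an off-target action. He should next knock down SphK2, with and without 100 nM PF-543, and ask whether that reproduces the enhancement.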